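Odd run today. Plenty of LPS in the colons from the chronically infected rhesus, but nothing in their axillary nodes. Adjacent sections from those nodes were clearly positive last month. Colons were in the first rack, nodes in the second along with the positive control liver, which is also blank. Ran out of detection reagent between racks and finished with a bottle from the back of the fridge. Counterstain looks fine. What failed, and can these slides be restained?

The replacement detection reagent almost certainly failed, and yes, the slides can very probably be restained. The blank liver makes the whole second rack invalid, so it says nothing about the nodes. The bottle may have expired or frozen at the back of the fridge, or it may be for the wrong host species or kit. Less likely, the second rack missed its primary or got bad DAB. Haematoxylin would look fine in any of these cases.

Assuming you use HRP and DAB, check the label, then mix a drop of the suspect reagent with fresh working DAB. It should turn brown quickly. If it stays clear while a new bottle reacts, the enzyme is dead. If neither reacts, replace the DAB and its substrate buffer. Browning only proves the enzyme works, so the reagent could still be failing to bind your primary.

To restain, soak off the coverslips in xylene without prising them, rehydrate through graded alcohols and rinse in buffer. Reblock, apply the primary at your usual dilution and time, and follow with new detection reagent and fresh DAB. You needn't strip anything or remove the haematoxylin. Skip retrieval initially, since its effect generally persists and reheating can lift sections.

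Try the blank liver and one node first, alongside a freshly cut liver section taken through the full protocol. If both livers stain, do the rest. If only the fresh one does, repeat with a short retrieval of 5 to 10 minutes, or recut. If neither does, look at the primary, the retrieval and any dispensing log, and make sure no azide has got into the wash buffer, because it inhibits HRP.

Rescued slides are fine for seeing whether and where LPS is present. For percentage area, I'd recut the nodes and include a section from one of today's colons to bridge the runs, which also gives you a check on the first rack.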